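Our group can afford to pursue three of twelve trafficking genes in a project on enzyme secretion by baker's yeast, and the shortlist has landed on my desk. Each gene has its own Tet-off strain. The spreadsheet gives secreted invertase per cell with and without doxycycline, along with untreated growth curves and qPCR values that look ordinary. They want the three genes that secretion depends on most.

These numbers come from two successive changes: someone swapped the promoter, and then someone added doxycycline. The swap alone can impair secretion while growth and mRNA stay normal, so ranking by drug response could bury an important gene whose strain was already secreting poorly.

I cannot tell from this sheet whether that happened. I will assay wild type alongside every strain, with and without drug, and rank by repressed secretion divided by equally treated wild-type secretion. Wherever an untreated strain falls short, I will require rescue by a native-promoter copy before crediting the gene.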